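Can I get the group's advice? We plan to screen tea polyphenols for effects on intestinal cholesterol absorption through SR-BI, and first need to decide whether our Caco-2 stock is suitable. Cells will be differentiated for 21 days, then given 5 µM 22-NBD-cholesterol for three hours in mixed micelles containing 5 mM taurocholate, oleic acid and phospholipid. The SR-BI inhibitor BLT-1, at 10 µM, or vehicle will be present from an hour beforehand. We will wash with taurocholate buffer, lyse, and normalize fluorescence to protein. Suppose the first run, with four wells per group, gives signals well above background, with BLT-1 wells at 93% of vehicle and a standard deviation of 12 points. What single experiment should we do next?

With four wells per group and that scatter, your 93% has a confidence interval of roughly 72 to 114% of vehicle. That argues against a large effect in this assay but leaves room for a modest one. More wells would sharpen the number without showing whether the assay can see SR-BI at all.

Too little inhibitor seems unlikely. BLT-1 acts well below 10 µM, so even with some partitioning into micelles you should be near its plateau, and going higher invites toxicity. An hour of pretreatment should suffice. The taurocholate wash should remove most loosely bound probe, and differentiated monolayers should tolerate 5 mM bile salt mixed with phospholipid.

Three hours is more troubling. Over minutes, accumulation mainly reflects the rate of entry. Over hours, it moves toward a balance between cells and micelles, and because SR-BI speeds exchange in both directions, inhibited cells can catch up. You may be reading where the curves have already converged.

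Would shortening the incubation be enough? Only if a good share of this probe enters through the receptor. The NBD group makes the sterol more polar and much readier to move through water into membranes. SR-BI can carry it, but unassisted entry could dominate even early, and lowering the concentration need not change that share. Results differ between labs on how much this probe's uptake depends on SR-BI. Another negative result with the same probe would therefore still leave your stock unjudged. A blot would not settle it either, since protein can be present without contributing to apical uptake.

I would next run a short uptake time course with tritiated cholesterol replacing the NBD probe, using the same stock and micelles, with and without BLT-1, at 15, 30, 60 and 180 minutes. Use six wells per condition and judge the stock on the early, linear slopes, accepting it if BLT-1 clearly lowers them by about a quarter or more. I am fairly confident this is the most informative next step, though only moderately hopeful that the cells will pass.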